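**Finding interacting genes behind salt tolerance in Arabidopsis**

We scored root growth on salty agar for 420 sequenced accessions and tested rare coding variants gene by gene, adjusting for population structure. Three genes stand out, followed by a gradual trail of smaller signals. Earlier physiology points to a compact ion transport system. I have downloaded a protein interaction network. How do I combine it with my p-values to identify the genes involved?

**Best answer**

Most people carry forward only genes with a false discovery rate below 0.05, which discards causal genes that an underpowered test ranks just beneath significance. HotNet2 cannot rescue those, because it essentially sifts its input for connected members.

Relax the threshold to 0.5 among genes in your network. Usually that still yields under 20, in which case use the best-ranked 20. Heat these with −log p and leave the remainder at zero. Avoid stretching to 50 or 100, where false positives can outnumber true ones. This advice rests on simulated exomes, so check it by rerunning everything on permuted phenotypes, respecting population structure.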